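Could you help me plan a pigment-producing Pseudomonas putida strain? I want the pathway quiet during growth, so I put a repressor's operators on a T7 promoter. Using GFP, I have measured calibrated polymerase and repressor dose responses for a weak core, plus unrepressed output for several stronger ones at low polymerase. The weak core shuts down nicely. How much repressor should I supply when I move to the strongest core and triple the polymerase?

Repressed T7 promoters keep a leak proportional to polymerase level T over the core's activation constant K_A, so no amount may suffice. With x = T/K_A and repressor R, fit your curves to

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx,

leaving m free. Get the strong core's K_A from its unrepressed output and retain the other parameters. If β + δx exceeds your tolerance, lower x. Otherwise, solve for R. This relationship comes from E. coli, so check that your floor above background scales with x using another core and polymerase level.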